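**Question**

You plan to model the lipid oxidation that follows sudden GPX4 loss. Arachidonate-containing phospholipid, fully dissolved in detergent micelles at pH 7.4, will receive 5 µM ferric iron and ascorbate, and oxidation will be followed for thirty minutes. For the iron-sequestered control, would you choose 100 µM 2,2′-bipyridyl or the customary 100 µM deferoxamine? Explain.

**Model answer**

A blocker given so little time must have ready access to its target, since anything walled off from it will appear unresponsive. Nematode larvae, for instance, can stain falsely negative when their cuticle keeps antibodies out.

After rapid, light-driven GPX4 degradation, deferoxamine can likewise leave triggered cells unprotected, probably because it barely crosses their membranes. Reports are mixed, and such cells should be checked with permeable bipyridyl.

That difficulty requires a membrane between chelator and iron. Micelles enclose no aqueous compartment, so here both occupy the same solution, and permeability offers no advantage. Deferoxamine binds ferric iron very tightly, one to one, and suppresses its redox cycling. Choose deferoxamine at 100 µM, a twentyfold excess, and add it before starting the reaction as usual.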